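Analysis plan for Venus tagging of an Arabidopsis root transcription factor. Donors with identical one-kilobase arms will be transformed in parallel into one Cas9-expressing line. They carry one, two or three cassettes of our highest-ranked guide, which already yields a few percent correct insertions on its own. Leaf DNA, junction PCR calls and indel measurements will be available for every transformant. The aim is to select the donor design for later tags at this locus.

The primary endpoint will be the fraction of transformants whose correct full-length allele amplifies with primers outside both arms. Junction calls will not determine selection, since they can remain frequent while extra cassettes of an efficient guide reduce precise yield severalfold without increasing cutting. We will test for a trend in precise yield across cassette numbers and compare indel frequencies. One cassette will be retained unless more demonstrably improve the primary endpoint. Prior evidence is sparse and inconsistent between laboratories, so this comparison also serves as our local check.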